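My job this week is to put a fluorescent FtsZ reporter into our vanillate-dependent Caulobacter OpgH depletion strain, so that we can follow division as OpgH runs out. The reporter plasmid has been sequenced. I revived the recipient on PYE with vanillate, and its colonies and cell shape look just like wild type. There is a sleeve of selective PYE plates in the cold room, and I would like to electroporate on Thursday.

Normal growth on PYE does not tell me whether this strain can get through transformation and selection there. Making OpgH depletion derivatives can fail in that low-osmolarity medium even with inducer, and adding a reporter counts as a new construction.

Those plates can stay in the cold room. I will grow the recipient, recover the electroporated cells, select and restreak in M2G containing 0.5 mM vanillate, allowing three to five days per plating at 30°C. The verified reporter strain can then go back into PYE with vanillate.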